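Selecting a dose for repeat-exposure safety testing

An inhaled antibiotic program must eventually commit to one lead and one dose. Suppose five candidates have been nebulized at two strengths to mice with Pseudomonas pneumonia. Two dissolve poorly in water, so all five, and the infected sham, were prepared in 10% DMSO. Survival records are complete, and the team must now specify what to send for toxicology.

Such records arise when the least soluble candidate sets the vehicle for everyone. Subtracting sham survival accounts for DMSO alone, but leaves any interaction with drug or dose. With water-soluble silver compounds, 10% DMSO appears able to erase most or all of the high-dose benefit, making the lower dose look better. The team could thus advance the wrong dose or lead. Evidence is limited, so check your own candidates before committing.

Retest the three soluble candidates in sterile water. Give the other two the lowest shared DMSO percentage that dissolves their top doses. Include a concurrent infected sham for each vehicle, and add bridging arms, in which the soluble candidates are also given in DMSO at both strengths.

Benefit is treated survival minus matching sham survival. At each dose, calculate benefit in DMSO minus benefit in water, with a confidence interval. If the vehicles disagree, rank compounds only within a vehicle, and advance a specific formulation. Choose a soluble lead's dose from its results in water.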